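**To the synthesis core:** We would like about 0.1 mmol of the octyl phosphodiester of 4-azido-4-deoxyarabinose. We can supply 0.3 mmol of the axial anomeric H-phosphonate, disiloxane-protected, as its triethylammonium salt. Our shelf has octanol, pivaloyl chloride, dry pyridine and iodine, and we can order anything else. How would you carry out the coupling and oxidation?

**Reply:** The choice to settle first is the liquid that everything will sit in, since it will outnumber your substrate a hundredfold or more. At such levels, an ingredient included only to provide the right conditions can change the outcome. Microbiologists meet this with strong phosphate buffer, which can be harmless alone yet sharply increase the inhibition of bacteria by organic acids, possibly by raising ionic strength.

The customary medium here would be pyridine, a nucleophile. Activation makes your anomeric phosphorus group easy to expel, and pyridine can take its place. An N-glycosyl pyridinium salt then becomes a major by-product, consuming sugar that you cannot spare.

Please order 2,6-lutidine, whose methyl groups obstruct that attack. We would dissolve your dried salt in 3–7 mL of dry lutidine with five equivalents of octanol, then add 4.5 equivalents of pivaloyl chloride dropwise at room temperature. Coupling takes about 22 hours. We would follow it by ³¹P NMR and stop on completion to protect the disiloxane. Because displacement could occur in either stage, the iodine (1.5 equivalents) also goes in lutidine, mixed 50:1 with water, for an hour at 0 °C. Expect about 40%, or 0.12 mmol.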